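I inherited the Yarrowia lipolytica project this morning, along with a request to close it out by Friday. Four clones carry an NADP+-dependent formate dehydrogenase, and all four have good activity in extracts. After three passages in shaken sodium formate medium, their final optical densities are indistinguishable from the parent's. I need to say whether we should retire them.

I can't retire them on these numbers, because the enzyme could be supplying useful NADPH while worsening formate's oxidative damage. I'll regrow all four beside the parent, each with acetone alone or with the scavenger butylated hydroxytoluene at 10 mg/L.

From final densities, I want I = (protected clone/protected parent)/(unprotected clone/unprotected parent). A hidden benefit requires I above one, plus protected clones outgrowing the protected parent.

Other labs' findings conflict, so I'll also stain for reactive oxygen species. If those fall and no advantage appears, I'll turn to flux, ATP or assimilation.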